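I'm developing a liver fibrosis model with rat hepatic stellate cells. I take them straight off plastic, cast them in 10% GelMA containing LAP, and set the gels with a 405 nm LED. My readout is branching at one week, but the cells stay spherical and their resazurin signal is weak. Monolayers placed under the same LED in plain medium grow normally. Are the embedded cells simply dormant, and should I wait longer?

Stain a gel for live and dead cells before waiting. Your lamp control omits the combination that matters: pancreatic stellate cells can tolerate either LAP or light yet die when given both, probably from radicals. Hepatic cells may behave similarly, though that needs checking. Without gel, compare untreated wells with LAP alone, light alone and both.

If the combination is harmful, try protecting the cells in advance. Feed them medium containing 5 mM N-acetylcysteine, from a neutral stock, for two hours at 37 °C. Wash three times with PBS and harvest at once. Do not put the antioxidant into the GelMA, as it may stop it setting properly. Embed one million cells/mL with 0.1 mg/mL LAP, and try 120 seconds at 5.5 mW/cm².

Make matching gels without pretreatment, and compare viability and branching on day 7. Hope for improved survival rather than complete rescue. Since fibrosis is your subject, also compare Acta2, Ctgf, Il6 and Lif with monolayers to see whether the procedure shifts activation.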